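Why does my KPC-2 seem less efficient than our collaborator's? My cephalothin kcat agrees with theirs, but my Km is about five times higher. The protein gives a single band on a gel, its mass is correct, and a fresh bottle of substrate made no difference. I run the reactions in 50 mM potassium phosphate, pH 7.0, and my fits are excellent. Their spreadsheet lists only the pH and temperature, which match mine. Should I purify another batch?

Hold off on purifying, and ask what buffer they used. Inactive protein would lower your apparent kcat. A normal kcat with a high Km points to a competitor, and you have one in every cuvette, because phosphate inhibits KPC-2 with a Ki of around 7 mM. It probably sits where the substrate's carboxylate binds. The predicted inflation is 1 + 50/7, or about eightfold, although the real factor varies with conditions. Competition preserves the curve's shape, so excellent fits cannot rule it out.

Reassay the same batch in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with less than 0.5 mM phosphate coming from stocks. Your Km should drop substantially.

To confirm the cause, collect replicate curves in 10, 25, 50 and 100 mM phosphate at that pH. Top each up with NaCl to the same ionic strength, since salt alters rates too. Fit them jointly to v = Vmax[S]/(Km(1 + [phosphate]/Ki) + [S]), and check that the separate fits show Km increasing at a steady kcat.

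Only compare numbers between laboratories once buffer identity, concentration and salt all agree.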